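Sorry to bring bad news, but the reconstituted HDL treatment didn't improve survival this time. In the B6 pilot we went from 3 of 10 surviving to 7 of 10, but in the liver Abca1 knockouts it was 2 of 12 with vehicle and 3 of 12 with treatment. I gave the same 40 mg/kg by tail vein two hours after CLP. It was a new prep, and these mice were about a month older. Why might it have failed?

My best bet is that one dose did not restore HDL for long enough. Liver Abca1 knockouts start with about 20% of normal HDL and clear apoA-I unusually quickly, partly through the kidney, so a dose that tops up a B6 mouse may fall short.

There are three other serious possibilities, in this order:

- The pilot may have overstated the benefit. Survival of 3/10 versus 7/10 gives a two-sided Fisher's p of about 0.18, and the new experiment is also too small to exclude a useful effect.
- The challenge may have been too severe to rescue, particularly if low HDL limited corticosterone production. Shorten the ligation or use a finer needle, aiming for 40 to 50% vehicle survival. The extra month matters less, but match ages next time.
- The new prep may be inactive or contaminated. Compare protein, phospholipid, size on a native gel and residual cholate, if used, with the old lot, and remake it if they differ. Test the starting apoA-I for endotoxin, since finished particles can mask it.

Start at the bench by testing whether each prep, preincubated with LPS, suppresses macrophage TNF release. Also look at your existing survival curves, because delayed deaths with treatment would hint at protection that wore off.

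If the prep passes, give 40 mg/kg to three or four mice of each genotype and take small bleeds before dosing and at 15 minutes, 2, 6 and 24 hours. Measure apoA-I, with a human-specific assay if appropriate, because cholesterol tracks these particles poorly. If knockouts clear it faster, pilot dosing at 2 hours and then every 8 to 12 hours for two days. If exposure is similar, focus on severity and compare corticosterone between genotypes after CLP. Stain resting adrenals with Oil Red O too, since their cholesterol stores could be low before surgery, though low HDL does not always deplete them.

Before spending more knockouts on survival, confirm the benefit in B6 with one validated lot, randomized and blinded. Detecting 30% versus 70% takes about 30 per group. If knockouts are scarce, use temperature, IL-6 and bacterial counts at 18 hours to choose the regimen first.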